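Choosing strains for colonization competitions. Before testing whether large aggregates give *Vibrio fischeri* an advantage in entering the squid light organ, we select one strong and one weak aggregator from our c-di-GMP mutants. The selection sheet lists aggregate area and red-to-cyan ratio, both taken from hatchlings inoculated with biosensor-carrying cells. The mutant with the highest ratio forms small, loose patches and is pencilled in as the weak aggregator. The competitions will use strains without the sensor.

The proposed weak aggregator is also the strain expressing the sensor most heavily. A sensor that behaves well in culture can break up such a strain's aggregates in the host. Without it, this mutant might be the best aggregator, and the competition would be interpreted backward.

1. Remake the candidates with constitutive GFP alone. Remeasuring the cyan channel will not help, because the cells themselves may have changed behavior.
2. Image GFP and sensor versions in different hatchlings at equal doses after three hours, so that only the construct differs.
3. Choose competitors from the GFP areas and counts, zeros included. Assign these groups the most animals, because size differences can be marginal.
4. Keep a strain's ratio on the sheet only if its two versions agree in area, number and compactness. Examine the highest-ratio mutant first, as it is most at risk.
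5. Resolve disagreements with constitutive mCherry, which shows which construct is the outlier. This matters because evidence for sensor interference is sparse, and the mutant could truly aggregate poorly.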